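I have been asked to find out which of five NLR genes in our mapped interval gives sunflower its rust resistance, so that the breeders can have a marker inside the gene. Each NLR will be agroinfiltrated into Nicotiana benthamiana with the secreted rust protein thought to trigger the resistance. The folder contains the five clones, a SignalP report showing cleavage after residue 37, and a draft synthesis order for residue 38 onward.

All five tests depend on that one insert. Thirty-seven residues is unusually long for a signal peptide, and cutting even four too many can abolish recognition, so I could discard the right NLR. Keeping everything might work, but some effectors are recognised only without their signal peptide.

I will order the complete spliced coding sequence instead. Alongside full length, I will test PCR products starting at residues 21, 27, 33 and 38, each with an added start codon. Any version that reproducibly causes necrosis only with a particular NLR points to our gene.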